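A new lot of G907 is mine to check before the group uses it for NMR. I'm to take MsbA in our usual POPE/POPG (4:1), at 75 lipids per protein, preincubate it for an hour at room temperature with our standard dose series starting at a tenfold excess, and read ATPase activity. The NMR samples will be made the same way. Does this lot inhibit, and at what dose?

I need to compare every dose with a solvent-matched control from the same proteoliposome batch. Could the membrane hide the effect? That happens with MsbA in DMPC/DMPA, where the protein works well but needs some 300 equivalents of G907 for substantial inhibition. Ours is already in native-like POPE/POPG, where ten equivalents lower activity, and the NMR will use those same lipids. I therefore have no reason to prepare another mixture. I'll run the standard series as written and pass on the dose that clearly inhibits.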